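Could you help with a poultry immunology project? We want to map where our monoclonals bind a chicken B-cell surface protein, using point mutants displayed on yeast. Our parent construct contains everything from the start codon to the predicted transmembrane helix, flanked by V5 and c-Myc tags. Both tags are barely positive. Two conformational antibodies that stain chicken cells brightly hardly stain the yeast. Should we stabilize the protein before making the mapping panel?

Start by rebuilding the parent. Cloning from the start codon keeps the chicken signal peptide, and continuing to the helix may add a hydrophobic stretch outside the fold. Either can drag down both tags and leave conformational binding near background, so you cannot yet blame instability.

1. Mark both segments on a predicted structure and consult the exon map for cut points. Retain structural cysteines and any suspected epitope, which matters especially for mapping.

2. Compare four versions: the original, one lacking the signal peptide, one lacking the stretch, and one lacking both.

3. Run three independent inductions, staining both tags and both epitopes. Use a well-displayed fusion to set voltages.

4. Express each geometric mean as a fraction of the doubly trimmed version's. Reductions in both tags show a display penalty, while a greater antibody reduction suggests a folding penalty too.

5. Build your panel on the version with the best binding and display.

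This advice rests on one mammalian protein, so let the comparison decide for yours. Pursue stabilizing mutations if display recovers but binding remains poor.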